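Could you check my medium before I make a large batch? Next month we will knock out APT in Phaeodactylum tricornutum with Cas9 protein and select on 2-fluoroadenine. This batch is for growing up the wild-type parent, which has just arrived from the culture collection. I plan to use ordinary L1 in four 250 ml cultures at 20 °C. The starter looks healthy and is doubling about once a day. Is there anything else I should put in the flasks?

Ordinary L1 is right, because these flasks will hold only unedited cells. The extra ingredient in APT work is adenine, and it belongs at the later plating stage, when 5 µg/ml alongside 10 µM 2-fluoroadenine markedly increases the number of knockouts recovered. Your parent culture contains no knockouts to rescue and no drug, and that much adenine would inhibit it. Make the batch as planned, follow growth by cell counts, and subculture as usual so that you have healthy, actively dividing cells on the day of editing.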